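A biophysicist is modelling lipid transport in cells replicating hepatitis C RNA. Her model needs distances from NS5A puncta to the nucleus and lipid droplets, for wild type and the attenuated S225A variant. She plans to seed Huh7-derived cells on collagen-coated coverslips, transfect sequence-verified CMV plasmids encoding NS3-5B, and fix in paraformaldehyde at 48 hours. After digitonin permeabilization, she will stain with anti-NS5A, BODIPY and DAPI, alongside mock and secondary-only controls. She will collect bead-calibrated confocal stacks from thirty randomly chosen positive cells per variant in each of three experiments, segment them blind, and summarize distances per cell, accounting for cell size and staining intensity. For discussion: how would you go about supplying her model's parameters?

These distances must be both measured accurately and taken from cells resembling those in the model. The measurement looks sound. Paraformaldehyde and digitonin generally preserve lipid droplets while exposing NS5A on the cytosolic face of membranes. Beads address scale and channel alignment, and the controls cover background staining. Confocal imaging cannot resolve molecular contacts, but it is adequate for transport distances of roughly a micrometre or more.

The cells are the greater concern. A CMV plasmid encoding only NS3-5B makes the replicase proteins and remodels membranes, but without the viral untranslated ends it supplies no replicating RNA. Protein production is driven by the promoter, whereas in replicating cells it is coupled to RNA amplification. Plasmid-derived puncta may therefore look convincing while differing in number, composition and position from those in the modelled cells. Adjusting for staining intensity accounts for some effects of abundance, but cannot supply the missing process.

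Treating both variants identically does not remove this problem. The model needs actual distances, so any shared offset enters it directly. Nor is the difference between variants necessarily preserved: S225A is attenuated, and any redistribution caused by reduced replication would be missing from the plasmid system. Results are mixed, however, on whether mutant NS5A localizes differently in the two systems. That independence is useful for asking whether the mutation directly alters localization, but her model asks a different question.

The one change is to obtain the parameters from matched wild-type and S225A subgenomic replicons, introduced as RNA into the same Huh7-derived cells and analysed with the planned imaging. Transient replication avoids the prolonged selection that could favour compensating mutations, and by 48 hours protein made from input RNA should have largely declined. Since S225A is attenuated rather than inactive, positive cells should be obtainable, though scarcer. The size of the plasmid bias is uncertain, but the risk is substantial enough that those distances should not stand in for replicating cells.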